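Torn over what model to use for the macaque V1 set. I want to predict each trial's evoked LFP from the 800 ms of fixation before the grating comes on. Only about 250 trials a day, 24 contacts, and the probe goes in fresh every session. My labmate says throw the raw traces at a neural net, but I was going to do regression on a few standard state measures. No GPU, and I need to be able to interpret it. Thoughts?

Go with your regression, using a ridge penalty. With 250 trials and thousands of raw samples per trial, a net is likely to overfit, and fresh penetrations mean you can't simply pool by contact number.

- Align sessions to the early layer 4C sink in the current source density, then group contacts into superficial, granular and deep.
- For each group, take log power at roughly 3 to 8, 8 to 15, 15 to 30 and 30 to 80 Hz, plus mean voltage over the last 20 ms. That gives 15 features, and 800 ms is too short for useful delta estimates.
- Predict amplitude in a fixed response window, or the first two or three principal components if shape matters.
- Z-score within session and pool, with session intercepts. Choose the penalty by nested cross-validation and test on whole held-out sessions.

Report the improvement over a baseline containing grating condition, trial number, eye position and microsaccades. Filter causally so the response can't leak backward, and run the same model on blank trials or sham onsets, since ongoing LFP predicts its own continuation. Neighboring bands will be correlated, so interpret them by dropping groups of features.

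To settle things with your labmate, try gradient-boosted trees on the same features and partial least squares on downsampled traces. Both run on a laptop, and I'd only consider a net if they clearly win.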